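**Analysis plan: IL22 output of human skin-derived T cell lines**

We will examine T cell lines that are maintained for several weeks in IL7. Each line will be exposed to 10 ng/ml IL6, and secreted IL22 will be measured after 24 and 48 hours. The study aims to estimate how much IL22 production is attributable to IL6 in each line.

The primary analysis will estimate the IL6 effect in both the presence and absence of IL7. In the mouse T cell line EL4, IL7 enhances IL6-induced IL22 without being an inducer itself, so an IL7-only baseline cannot correct for it. The relevance of this to human cells kept long term in IL7 remains to be determined.

Washed cells from each line will receive vehicle, maintenance-dose IL7, IL6 or both, alongside positive controls with and without IL7. Calibrated ELISA values will be divided by viable counts at each time point. We will then calculate:

Interaction = (both − IL7) − (IL6 − vehicle)

Viability will be reviewed first, as we cannot predict how well these lines will tolerate washout. For healthy lines with equal IL6 effects, we will use per-cell baseline subtraction at the tested IL7 dose. For healthy lines with a positive interaction, we will retain both arms and present two estimates. Lines that survive poorly without IL7 will remain in it, and their responses will be reported as conditional on IL7.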